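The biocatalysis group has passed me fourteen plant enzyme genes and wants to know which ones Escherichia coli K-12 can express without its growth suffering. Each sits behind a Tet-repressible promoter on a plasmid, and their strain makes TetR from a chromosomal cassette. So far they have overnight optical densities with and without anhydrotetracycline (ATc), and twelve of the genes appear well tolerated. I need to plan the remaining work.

I should transform all fourteen plasmids into a matched strain lacking TetR and count colonies, as well as testing induction. Induced cells can make less protein than cells with no repressor, so a gene may look tolerated just because it never reaches an inhibitory level. Neither extra ATc nor a weaker tetR cassette reliably closes that gap.

First I will check the maps, because this only works directly if the plasmid carries no repressor and the promoter needs no activator.

Next, one batch of TetR-free cells gets equal amounts of each plasmid, with empty vector, a known inhibitor and a no-DNA sample as controls. The same minipreps go into the TetR strain without ATc, where ordinary yields will clear the DNA of blame. I will plate dilutions under selection and repeat everything on another day.

My score is (construct colonies per microgram)/(empty-vector colonies per microgram), calculated within each host. I expect real inhibitors to be down about a thousandfold or more, and I will not trust a mere tenfold dip. I will draw the line near 0.01 and redo close calls. Those expectations come from limited mycobacterial work, so my own controls and scatter must settle the line for E. coli.

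Then I will spot tenfold dilutions of the TetR transformants on several ATc doses from 0 to 50 ng/mL to rank potency, checking that this range suits our strain. Any liquid readings should come within hours, since cells with lost or damaged plasmids could overrun an overnight culture.

Reproducible inhibition in either assay puts a gene on the problem list, with a note if only the TetR-free host revealed it. Missing colonies will not tell me whether cells died or stalled.

To be listed as tolerated at the expression achieved, a gene must transform and grow normally without TetR and pass induction. I will sequence its promoter and insert from the repressor-free colonies. For priority enzymes, I will also blot tagged protein beside a known inhibitor, because protein can be scarce even when transcript is present.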